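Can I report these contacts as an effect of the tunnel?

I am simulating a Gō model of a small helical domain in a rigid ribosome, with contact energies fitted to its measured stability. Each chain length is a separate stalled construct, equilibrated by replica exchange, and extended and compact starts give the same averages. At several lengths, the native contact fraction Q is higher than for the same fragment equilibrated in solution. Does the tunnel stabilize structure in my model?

Yes, provided the difference exceeds its uncertainty. High Q can be misleading when residues are added during a run faster than the chain can move down the tunnel, which seems to bunch them together. Your chains have fixed lengths and reach the same equilibrium from different starts, so there is no addition rate to outrun diffusion.

Subtract the solution mean from the tunnel mean at each length, estimate errors from independent runs or block averages, and report the difference as equilibrium stabilization of native contacts within your model.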